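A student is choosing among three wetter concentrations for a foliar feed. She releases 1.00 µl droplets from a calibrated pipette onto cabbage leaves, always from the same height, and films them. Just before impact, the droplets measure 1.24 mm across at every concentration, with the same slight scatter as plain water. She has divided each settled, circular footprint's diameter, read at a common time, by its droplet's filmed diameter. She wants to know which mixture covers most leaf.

**Question 1. Under what conditions would her ratio put the mixtures in the wrong order?**

It can do so when pipetted droplets carry air bubbles, which may be more frequent with more surfactant. Air increases the filmed diameter without adding liquid, so a mixture that spreads well can receive a low score. The sign is a droplet wider than its liquid volume allows.

**Question 2. Are her droplets affected?**

They are not. One microlitre is one cubic millimetre, and a sphere of that volume has a diameter of (6V/π)^(1/3) = 1.24 mm. This is what she filmed at all three concentrations, so the liquid accounts for the whole droplet within measurement error.

**Question 3. How should she choose the mixture?**

She should use the spreading factors she already has, β = D/D₀. She can average them for each concentration, attach confidence intervals, and rank from highest to lowest. Because the starting diameters are equal, a larger β means a larger footprint. Reporting the gain between neighbouring concentrations will show whether the extra wetter is worthwhile.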